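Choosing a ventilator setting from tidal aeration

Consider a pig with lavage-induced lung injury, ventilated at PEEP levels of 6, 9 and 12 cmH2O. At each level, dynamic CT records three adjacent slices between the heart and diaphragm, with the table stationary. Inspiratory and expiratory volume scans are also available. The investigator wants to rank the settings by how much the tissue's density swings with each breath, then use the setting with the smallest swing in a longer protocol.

The table is stationary, but the lung slides caudally with every inspiration. In pigs, lung at this level becomes denser towards the hila by roughly 3 HU/mm, even though injury causes basal collapse. Denser tissue therefore enters the plane and hides part of the density fall, probably 5–15 HU. A setting could appear best merely because it produces more movement.

Before ranking, treat each PEEP separately. Exclude large vessels and bronchi consistently, then regress the three slices' inspiratory mean densities on position to obtain g, positive when density rises cranially. Deformably register the expiratory volume to the inspiratory volume, inspect the alignment, and find the slice's mean caudal displacement d. With changes defined as inspiration minus expiration, calculate:

Tissue change = observed change − g × d.

Rank the magnitudes of these corrected changes.

The correction has not been directly validated, and findings differ between laboratories. Use your own gradient, and check the adjustment against the difference between tracked-tissue and fixed-plane changes in the volume scans before trusting a close ranking.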